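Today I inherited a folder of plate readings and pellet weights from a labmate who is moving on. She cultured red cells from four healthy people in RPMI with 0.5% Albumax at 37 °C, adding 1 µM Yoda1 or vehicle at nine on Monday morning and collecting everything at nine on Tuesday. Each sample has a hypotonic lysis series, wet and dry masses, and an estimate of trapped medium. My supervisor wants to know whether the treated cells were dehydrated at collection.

My first thought is whether the cells had long enough. In this medium, that dose takes around 6 hours to cause detectable dehydration, so samples taken in the first 3 hours can look untreated even when the drug is working. Monday morning to Tuesday morning is 24 hours, comfortably beyond that delay. Since the question concerns only the state of the cells at collection, a standard paired analysis of this one endpoint will do.

First, I will match every treated sample to the vehicle sample from the same person. Both spent a day in culture, so the comparison accounts for changes caused by incubation alone.

Second, I will plot supernatant absorbance against tonicity and fit a four-parameter sigmoid to each series. I want to see a clear upper and lower plateau before trusting C50, the tonicity at half-maximal lysis.

Third, I will take treated C50 minus vehicle C50 for each person. A value below zero means that the cells could withstand more dilution before bursting, as dehydrated cells do.

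Fourth, I will correct the pellet weights for trapped medium and calculate water per unit of solids as (wet mass − dry mass)/dry mass. I will form the same paired differences from these figures.

Finally, I will show all four people's results for both measures, with means and confidence intervals. If C50 and water content both fall, I will report that the cells were dehydrated. If neither moves, I will report no detectable dehydration and look into the drug stock and assay. If the measures disagree, I will inspect the fits and the weighing records before drawing a conclusion.

I can do all of this from the folder this afternoon, and I will label the result as a 24-hour measurement.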